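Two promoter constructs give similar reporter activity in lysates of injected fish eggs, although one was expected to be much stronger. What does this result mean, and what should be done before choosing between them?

It means the constructs give similar totals in this assay, but the promoters may still differ in the cells you care about. Injected DNA is mosaic, and the yolk syncytial layer can express it strongly enough to dominate a whole-egg lysate. Injection site matters too: in medaka, ef1αA and β-actin can tie in the cytoplasm, while ef1αA is much stronger in the yolk. Saturation or injection scatter can also hide a difference.

Before choosing, I would do the following:

- Dilute the lysates to check that the assay is linear.
- Inject equimolar constructs at roughly 3, 10 and 30 ng/µL with a normalizing reporter, using several pools from three clutches.
- Try each construct in both cytoplasm and yolk, since the best pairing may vary with species and promoter.
- Image expression or assay embryo and yolk separately, including a later stage in case one promoter starts late.

If you only want protein and they still tie at their best sites, take the one with better survival. For tissue expression, compare several stable lines.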